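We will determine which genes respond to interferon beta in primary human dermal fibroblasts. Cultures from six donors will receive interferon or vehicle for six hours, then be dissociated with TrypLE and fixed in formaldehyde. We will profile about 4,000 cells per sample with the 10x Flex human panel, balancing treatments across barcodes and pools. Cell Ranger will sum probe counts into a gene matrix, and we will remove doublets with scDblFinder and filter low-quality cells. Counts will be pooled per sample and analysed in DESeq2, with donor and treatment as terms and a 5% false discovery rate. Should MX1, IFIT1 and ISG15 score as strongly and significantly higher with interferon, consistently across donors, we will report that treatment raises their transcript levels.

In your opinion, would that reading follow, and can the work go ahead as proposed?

Flex counts pairs of probes that have hybridised side by side on a target and been ligated, so I first ask what besides more transcript could raise those counts. Probes can bind genomic DNA at a low level, but that background should be similar in both treatments and is far too small to imitate strong induction. Cross-hybridisation among related interferon genes is conceivable, particularly in the IFIT family, yet ligation requires two adjacent matches, and MX1 and ISG15 provide separate evidence. Summing probes loses isoform information, which your gene-level claim does not need.

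Could handling create the signal? TrypLE can provoke stress transcripts, but both arms receive it, and a brief dissociation is unlikely to generate a selective interferon response. Ambient RNA or barcode misassignment would tend to carry signal from treated samples into controls, shrinking the difference. Balancing treatments across barcodes and pools also prevents those factors from masquerading as treatment.

Next I consider the analysis. Doublet removal and quality filtering might discard somewhat different cells in each arm, but six hours should cause little death or change in composition, and modest selection could hardly produce large increases in every donor. Induced transcripts will take up more of each library, although DESeq2 normalisation should cope while most genes remain unchanged. Pooling counts per sample and including donor correctly treats this as six paired comparisons.

If interferon did nothing, I would expect these three genes to stay at similar, mostly low levels within each donor's pair. I cannot find a plausible feature of this workflow that would turn that into strong, consistent induction. Genes missing from the panel will go unmeasured, but that does not weaken positive findings.

I would go ahead as proposed. Given the result you describe, I am highly confident that the risk of an artefact is small, and you could report that interferon beta raises MX1, IFIT1 and ISG15 transcript levels in these fibroblasts at six hours.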